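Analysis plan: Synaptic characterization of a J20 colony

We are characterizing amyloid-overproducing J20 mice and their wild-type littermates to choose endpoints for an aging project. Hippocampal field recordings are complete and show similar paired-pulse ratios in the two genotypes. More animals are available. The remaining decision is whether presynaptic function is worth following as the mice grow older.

A quick verdict of normal release could discard a useful endpoint, because matching ratios do not exclude a presynaptic difference. Release can rise in J20 mice and fall in APP/PS1 or 5xFAD mice. It can likewise rise with low oligomer doses and fall with higher ones, so our tests will be two-sided.

The decision will rest chiefly on FM1-43 destaining during identical stimulus trains in each genotype. This readout needs no postsynaptic response and will carry more weight than the recordings.

Amyloid may leave AMPA receptors desensitized at rest, inflating the ratio and disguising greater release. This remains unreplicated and may not apply to chronic exposure. Whether desensitization lowers the ratio in normal tissue also varies between labs, so we will check our wild types.

For corroboration, both genotypes will receive 100 µM cyclothiazide to prevent desensitization, with identical solvent and timing. After at least 10 minutes, we will record at intervals including 25 and 50 ms. A lower ratio with a larger first response in J20 slices would support greater release. Time-matched, drug-free slices will reveal what cyclothiazide itself does.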